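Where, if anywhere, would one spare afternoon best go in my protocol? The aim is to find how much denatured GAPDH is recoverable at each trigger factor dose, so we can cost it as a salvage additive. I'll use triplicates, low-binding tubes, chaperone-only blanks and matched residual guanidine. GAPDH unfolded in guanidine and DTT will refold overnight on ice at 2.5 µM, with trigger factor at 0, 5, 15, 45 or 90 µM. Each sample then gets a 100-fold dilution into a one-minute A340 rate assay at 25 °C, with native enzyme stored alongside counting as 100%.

A one-minute A340 slope counts the GAPDH that is already active tetramer when it reaches the cuvette. The costing needs the amount that can be recovered. Those are equal only if everything salvageable has left trigger factor, folded and assembled by the time of the reading.

Several other gaps are already closed. Chaperone-only blanks cover contaminating activity, matched guanidine removes unequal denaturant effects, low-binding tubes limit adsorption, and native enzyme stored alongside accounts for ordinary overnight decay. Triplicates should be enough to see a commercially useful difference.

What I have no evidence for is that overnight means finished. Trigger factor prevents aggregation by binding unfolded chains, and that same binding can delay their folding. At 45 and 90 µM it is in 18-fold and 36-fold excess, so a released chain may be recaptured before it progresses, especially on ice, where folding and assembly are slow. Those tubes could hold a substantial pool of protected but inactive enzyme the next morning.

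Dilution and warming would favour release, since the highest dose falls to 0.9 µM. But one minute leaves very little time for folding and tetramer assembly at 25 nM GAPDH. The trace could look perfectly linear while missing that pool. I would then see a plateau or decline at high doses and cost the additive as though delayed enzyme were lost. More replicates or doses would only define that misleading curve more precisely.

I would spend the afternoon on a time course after dilution. Dilute the overnight 0, 15 and 90 µM samples and the native reference into reducing buffer without substrates, hold them at 25 °C, and run the usual one-minute assay on aliquots immediately and at intervals over about four hours. If activity climbs relative to native, give every dose a release incubation long enough to reach the plateau and cost from those values, treating any still rising at the end as lower bounds. If it stays flat, keep the immediate reading and run the protocol as written.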